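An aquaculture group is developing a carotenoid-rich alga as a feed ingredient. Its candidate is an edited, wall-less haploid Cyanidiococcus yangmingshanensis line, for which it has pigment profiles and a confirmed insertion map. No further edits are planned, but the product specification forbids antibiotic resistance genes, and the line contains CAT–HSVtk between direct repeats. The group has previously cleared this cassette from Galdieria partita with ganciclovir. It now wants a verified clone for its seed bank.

Growth under counterselection points to marker loss only when the drug kills cells that keep the marker, and among Cyanidiophyceae that depends on the genus.

**Question 1. Which drug should the group choose, and why?**

It should choose 5-fluoro-2′-deoxyuridine, known as 5-FdU or floxuridine, which is neither 5-fluorouracil nor 5-fluoroorotic acid. HSVtk phosphorylates it to 5-FdUMP, a lethal inhibitor of thymidylate synthase. Ganciclovir remains suitable for Galdieria, but it has only a mild effect on CAT–HSVtk Cyanidiococcus. The cause of the difference is unresolved. Because recombination between the repeats is rare, mild inhibition would leave the feed culture dominated by cells with the resistance gene.

**Question 2. How should the cultures be set up and judged?**

Put the candidate into an acidic liquid medium such as MA, omitting chloramphenicol and adding 5-FdU to 10 µg/mL, or roughly 41 µM. Treat wild type identically, and grow both without the drug as well. These conditions were worked out in one haploid background, so a new line or production medium calls for a twofold series around that dose. They are not established for walled diploids or Cyanidium.

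Judge the cultures at one week. The right dose kills the bulk of the candidate cells while wild type lives. If no dose does more than slow growth, another HSVtk substrate deserves a try before the marker is abandoned.

**Question 3. How does an apparently dead culture yield a clone fit for banking?**

Leave it incubating, because the scarce recombinants should repopulate it about three weeks after treatment began. Then isolate individual clones. Some could owe their survival to a damaged HSVtk gene and still carry CAT, which would breach the specification. Bank a clone only if flanking PCR shows the excised locus, cassette-specific PCR is negative, and the cells have regained sensitivity to chloramphenicol.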